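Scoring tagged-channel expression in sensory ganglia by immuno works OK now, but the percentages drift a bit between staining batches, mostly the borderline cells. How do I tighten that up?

I'd set the positive cutoff separately for each batch, using a negative control stained alongside it. Borderline cells cross a fixed or by-eye threshold whenever the background shifts, so this usually removes much of the drift. The best negative is ganglion tissue without the tag, given the full antibody protocol, since omitting the primary misses its nonspecific binding.

Outline neurons using a separate channel, such as NeuN or a fluorescent Nissl stain, and score only profiles with a visible nucleus. Measure mean tag intensity, subtract background, and call cells positive above the 99th percentile of a few hundred negative neurons. If the channel sits mainly at the membrane, measure a ring at the cell edge. QuPath or Cellpose with Fiji will do this, and you should check the outlines blind to group. Lipofuscin can push large neurons over the line, so exclude granules that also glow in an unstained channel, or move the tag to far-red.

Include sections from one known positive ganglion in every run too. If the negative gets brighter, look at blocking, washes and secondary concentration. If the positive gets dimmer, check the antibody, incubation and microscope. Cut plenty of reference sections now and keep them at minus 80°C.

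At the bench, use one lot of each antibody in single-use aliquots, make one master mix per run, and keep incubation times and temperatures constant. Standardise post-fixation as well, say two hours in 4% PFA, because reference sections won't correct for differences between animals. Image with identical, unsaturated settings at a similar interval after mounting.

Some wobble will remain because expression is continuous. Spread your groups evenly across batches, include batch in the analysis, and check that the conclusion survives moving the cutoff about 20% either way. If it doesn't, compare per-animal intensities, normalised to the reference, instead of percentages. If many cells stay borderline and the channel is virally delivered, there may be too little protein per neuron for antibodies to catch them all. Check with RNAscope for the tag's mRNA on neighbouring sections, thresholded against a negative-control probe, and count that way if the two disagree.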